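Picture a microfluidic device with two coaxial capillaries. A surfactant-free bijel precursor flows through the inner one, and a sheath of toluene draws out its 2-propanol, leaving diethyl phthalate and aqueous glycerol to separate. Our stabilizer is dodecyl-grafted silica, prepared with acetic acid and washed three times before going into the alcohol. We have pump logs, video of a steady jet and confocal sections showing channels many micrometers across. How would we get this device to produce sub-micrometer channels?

Bring the particles to pH 7–8 while they are still in water. That one step can buy you about a factor of ten in channel width. Three washes sound thorough, but they leave you near pH 3, and the last water the silica sees influences its charge in alcohol. Putting the precursor through a different nozzle does nothing to erase that history.

Some of you will object that charged particles face a barrier to adsorption, so they should jam later and leave bigger channels. It is a sensible argument, and here it predicts the wrong direction. Others will want a contact angle. It moves only around ten degrees over a wide pH range, so you would conclude that little had happened.

Let us walk through the preparation. Multiply silica mass by specific area and silanol density, divide by Avogadro's number, and multiply by your target fraction. For 140 square meters per gram and four silanols per square nanometer, 13% takes 0.12 millimoles of silane per gram. Graft at 70 °C in ethanol, water and acetic acid. Do your three washes. Now add 0.1 molar sodium hydroxide to the measured endpoint, remembering that above pH 10 you dissolve your silica.

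Centrifuge into fresh 2-propanol twice, ending at 30 to 40 weight percent. Check that the particles haven't clumped and that their mobility is somewhat more negative. Load them at 16 weight percent into a near-critical mixture, about 43 volumes of 2-propanol, 21 of diethyl phthalate and 36 of 30 weight percent aqueous glycerol. Then start your pumps.

Hold the flows fixed and run a few combinations, beginning with 13% at pH 8 and 17% at pH 7. Image all the way to the center, because a beautiful skin can cover a coarse interior. We lack a proven mechanism, so test afresh if you change liquids, add surfactant or switch to a thermal quench.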